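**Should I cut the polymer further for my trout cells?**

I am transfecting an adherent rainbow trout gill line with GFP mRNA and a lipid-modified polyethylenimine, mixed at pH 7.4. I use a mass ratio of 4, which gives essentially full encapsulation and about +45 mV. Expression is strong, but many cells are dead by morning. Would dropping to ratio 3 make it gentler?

**Best answer:** Check particle diameter first, because you may need more polymer. These carriers can clump at low ratios even with your encapsulation and charge. Clumps probably sink onto the cells, boosting expression and death together.

Keep RNA constant and compare size and survival at ratios 4, 8 and 16 after your usual incubation. If 4 is micron-sized, mix that same recipe at pH 5.4, with buffer-only and polymer-only controls. Shrinkage plus better survival implicates clumping. Evidence for this effect is limited, so confirm it in your trout cells before switching.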